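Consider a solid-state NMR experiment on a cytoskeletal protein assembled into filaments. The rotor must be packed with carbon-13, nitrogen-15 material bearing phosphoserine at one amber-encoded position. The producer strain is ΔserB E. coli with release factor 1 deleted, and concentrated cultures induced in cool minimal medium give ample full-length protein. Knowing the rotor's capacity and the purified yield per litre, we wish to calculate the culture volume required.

Begin with a ribosome waiting at the amber codon. It can insert phosphoserine at rate p, accept a near-cognate tRNA at rate n, or terminate at rate t. In this simplified picture, the share of chains completed is (p + n)/(p + n + t). Ignoring later phosphate loss, the phosphorylated share of those chains is f = p/(p + n).

With release factor 1, t greatly exceeds n, so poor incorporation reveals itself as poor yield. Without it, t approaches zero and chains are completed however small p becomes. Yield and reporter fluorescence then cannot reveal f, which may sink to about 0.1 in dense, cool cultures.

A volume V with purified yield Y per litre and further recovery R delivers phosphoprotein mass M = VYfR. Hence V = M/(YfR). Since a rotor holds only so much, extra volume alone cannot compensate for low f. We must raise it through low-density growth and warm expression.

1. Raise an overnight 37°C starter to OD600 3–8 from roughly ten fresh cotransformants, using 25 mL of glucose-rich, buffered, non-inducing medium under light selection (for example, 50 µg/mL ampicillin plus 14 µg/mL chloramphenicol).
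2. Dilute it a hundredfold into complete labelled medium, which provides serine. Shake 100 mL portions in 500 mL baffled flasks at 37°C and 200 rpm.
3. Omit any concentration step, give 1 mM IPTG at OD600 0.6–0.8, and remain at 37°C unless insolubility demands moving towards 25°C.
4. Estimate f from purified protein on Phos-tag as S/(S + U), where S is the shifted intensity and U is the intensity level with an unphosphorylated control.

An f of 0.8–0.9 is a reasonable but lightly supported expectation. Therefore rehearse without isotopes at 25, 30 and 37°C, with same-day and overnight harvests. Maximise f before Y, then solve for V, including ion-exchange losses in R if needed. Before packing, remeasure f and use mass spectrometry to separate hydrolysis (serine, 80 Da lighter) from misreading (often glutamine).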